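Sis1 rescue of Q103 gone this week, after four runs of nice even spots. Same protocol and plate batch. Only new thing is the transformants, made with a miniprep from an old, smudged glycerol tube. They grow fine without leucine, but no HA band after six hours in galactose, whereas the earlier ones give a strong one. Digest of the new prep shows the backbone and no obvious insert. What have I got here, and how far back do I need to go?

You most likely have empty vector from a misidentified tube. Growth without leucine only confirms the marker, and a missing insert explains both the blot and the lost rescue. Go back only as far as the plasmid; your four earlier runs stand.

- Digest the new and original preps side by side, and send both for whole-plasmid sequencing.
- Retransform with verified Sis1 plasmid, and check HA in two or three colonies before spotting alongside an earlier transformant.
- If the original prep is gone, recover the plasmid from the working yeast through E. coli, screening several colonies because the Q103 plasmid may come through too.

Meanwhile, restreak and freeze the earlier transformants, retire the smudged tube, and make a fresh glycerol stock from the sequenced clone.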